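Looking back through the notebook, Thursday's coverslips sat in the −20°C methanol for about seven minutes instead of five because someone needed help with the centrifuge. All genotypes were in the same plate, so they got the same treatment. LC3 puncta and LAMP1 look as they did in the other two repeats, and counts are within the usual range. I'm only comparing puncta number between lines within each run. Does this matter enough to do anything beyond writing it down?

No, writing it down is enough. Seven minutes is well within the usual range for methanol at −20°C, where protocols commonly call for anything from five to fifteen. Methanol precipitates proteins and extracts lipids quickly, so two more minutes should make little difference to either LC3 or LAMP1.

The design covers it too. All the genotypes had the same fixation and the comparison is within each run, so any small shift in staining would be shared between the lines. The normal appearance and counts support that.

Thursday's run stays in as a full repeat, analysed the same way as the other two. The notebook only needs a line such as "Methanol fixation about 7 min instead of 5, all genotypes together, staining and counts as usual." The next run can go back to five minutes, and the eventual methods section can say five to seven.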